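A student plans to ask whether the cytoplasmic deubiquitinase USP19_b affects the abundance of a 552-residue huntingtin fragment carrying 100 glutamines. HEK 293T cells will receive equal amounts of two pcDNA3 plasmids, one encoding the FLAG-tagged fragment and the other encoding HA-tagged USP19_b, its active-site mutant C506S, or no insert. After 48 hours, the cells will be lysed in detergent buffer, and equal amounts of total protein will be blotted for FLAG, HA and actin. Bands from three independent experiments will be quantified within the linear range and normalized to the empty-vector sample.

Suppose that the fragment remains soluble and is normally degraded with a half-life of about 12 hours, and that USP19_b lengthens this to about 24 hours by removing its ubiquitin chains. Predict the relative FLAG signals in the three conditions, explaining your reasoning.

Let's start with what the FLAG band measures: soluble fragment that has been made and not yet destroyed. With constant synthesis, its amount is proportional to the half-life multiplied by the fraction of steady state reached. At 48 hours, the control has run four half-lives, giving 12 × 0.94, or about 11. With USP19_b we have run only two, giving 24 × 0.75, or 18. The ratio is 1.6, and the lag before expression begins trims it slightly.

What else could strengthen that band? USP19_b might raise the output of any co-transfected plasmid, which actin would not reveal. However, it would need to add roughly 50% to mimic our effect, and nothing here suggests that it does. The mutant shares the same promoter and translational burden, so if those alone mattered, wild type and mutant would move together relative to empty vector. Co-transfected GFP would help if we later wanted to claim selectivity, but the prediction doesn't require it.

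Could aggregation hide the increase? A 100-glutamine protein can be lost to the pellet or the gel well, but we are told that this one stays soluble.

So we expect FLAG signals of 1 for empty vector, roughly 1.5 to 1.6 for USP19_b, and about 1 for C506S, given comparable HA levels. The mutant lacks the catalytic cysteine and cannot remove the chains. The wild-type increase falls short of twofold because the stabilized fragment is still accumulating at harvest.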